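When two functions rest on one support, knocking it out exaggerates whichever you had in mind. Take the gene regulator YAP. Its S94A mutation is used to break contact with a partner, TEAD, but also weakens association with another, SRF. Responses disappear, and TEAD is declared necessary even where depleting it increases them.

Or take the enzyme AMPK, produced in bacteria. Change one cysteine and you also lose a self-added phosphate, perhaps because oxidation of that cysteine drives its addition. That phosphate steadies a drug pocket, so a functioning mutant can appear drug-insensitive.

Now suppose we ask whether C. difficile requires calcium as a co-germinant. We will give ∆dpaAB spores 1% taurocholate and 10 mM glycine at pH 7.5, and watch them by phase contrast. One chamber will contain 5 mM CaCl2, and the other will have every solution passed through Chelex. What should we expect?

Again, we are withdrawing a support and watching only one thing it holds up. The resin is our mutation, and the signal our TEAD. Our SRF, or missing phosphate, is an apparent need for low-micromolar calcium, probably as a cofactor. Germination might stall, making the signal look obligatory. I say "might" because Chelex is untested, and the spores could supply the trace themselves.

So use untreated solutions with no added calcium. Explore depletion separately with 0–50 µM EGTA, and pair the lowest largely blocking dose with equimolar CaCl2. If the trace requirement is distinct, that calcium should at least partly rescue germination without stimulating it alone.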